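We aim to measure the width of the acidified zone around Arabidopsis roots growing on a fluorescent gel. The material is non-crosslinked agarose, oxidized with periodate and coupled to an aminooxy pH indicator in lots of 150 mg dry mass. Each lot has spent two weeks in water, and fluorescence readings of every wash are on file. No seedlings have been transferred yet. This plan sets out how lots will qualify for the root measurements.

Lots would ordinarily pass once their washes stopped fluorescing, but agarose can retain substantial unbound dye for weeks. That dye could migrate or enter roots, distorting the measured zone.

Every lot will therefore be reprecipitated, away from light, using solvent-resistant filters. After rinses with water (100 mL), acetone (150 mL) and DMSO (5 mL), we will dissolve it fully in DMSO (20 mL) and add acetone until precipitation ends. The filtered solid will receive an acetone rinse (100 mL), an overnight acetone soak (200 mL), rinses with water (50 mL) and acetone (100 mL), and two days of air-drying.

Acceptance will rest on fluorescence recovery after photobleaching in recast, water-covered 1.5% gel. Several 10 µm spots will be tracked for 500 seconds, and one for 1–2 hours. The mobile fraction, (plateau − postbleach)/(prebleach − postbleach), must be indistinguishable from zero while a water-washed control recovers. Failing lots will be purified again. Evidence for this cleanup covers only two dyes, so no lot will skip testing.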